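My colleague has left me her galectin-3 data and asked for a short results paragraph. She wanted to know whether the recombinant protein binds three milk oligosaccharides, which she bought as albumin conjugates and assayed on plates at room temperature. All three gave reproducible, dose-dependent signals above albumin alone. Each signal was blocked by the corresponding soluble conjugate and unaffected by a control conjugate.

These signals arise when a protein both recognizes a coated glycan and can reach it. An unsuitable presentation can therefore leave a real ligand looking blank. Before calling anything a non-binder, I would add polyacrylamide versions, a 4°C incubation and natural material.

Here, though, all three bound specifically, so the carrier concealed none of them. I have no negative to explain and no reason to order another panel. I'll write that galectin-3 binds all three oligosaccharides as albumin conjugates at room temperature, and include her competition controls.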